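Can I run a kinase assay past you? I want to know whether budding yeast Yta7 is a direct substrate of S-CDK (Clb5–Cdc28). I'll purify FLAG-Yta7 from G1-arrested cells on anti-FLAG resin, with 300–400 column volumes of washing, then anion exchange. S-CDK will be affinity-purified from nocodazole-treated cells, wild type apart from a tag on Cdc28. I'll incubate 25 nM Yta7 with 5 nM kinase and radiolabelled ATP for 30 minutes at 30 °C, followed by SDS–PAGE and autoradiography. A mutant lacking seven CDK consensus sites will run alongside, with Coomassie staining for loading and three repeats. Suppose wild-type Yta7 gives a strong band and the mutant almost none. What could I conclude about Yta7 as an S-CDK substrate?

A strong wild-type band, a blank mutant and equal loading would show that labelling depends on the CDK sites. None of those observations identifies the enzyme, so a wrong conclusion would most likely originate in the purifications.

An unrelated kinase could accompany either protein. However, Yta7 comes from G1 cells with little Clb–CDK activity and undergoes extensive washing and ion exchange. A contaminant would also need to favour the same seven sites and outperform the added Cdc28. That is unlikely, and a reaction without added kinase would check the Yta7 preparation.

The cyclin is the larger problem. A tag on Cdc28 recovers whichever cyclins are bound to it, and nocodazole arrests cells in mitosis, when Clb2 and other mitotic cyclins are abundant. Some Clb5 may remain, but nothing in this purification selects for it. Clb2–Cdc28 efficiently phosphorylates the same consensus motifs, so at 5 nM kinase to 25 nM substrate for 30 minutes it could readily supply the entire band. The mutant would still be blank, and every repeat would agree.

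The result would therefore support Yta7 being a direct Cdc28 substrate in vitro, dependent on one or more of the seven sites, but would not establish it as an S-CDK substrate. That requires purifying the kinase through tagged Clb5, checking that Clb2 and the inhibitor Sic1 are absent, and repeating the assay. A claim of preference for S-CDK would additionally need initial rates compared with Clb2–Cdc28.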